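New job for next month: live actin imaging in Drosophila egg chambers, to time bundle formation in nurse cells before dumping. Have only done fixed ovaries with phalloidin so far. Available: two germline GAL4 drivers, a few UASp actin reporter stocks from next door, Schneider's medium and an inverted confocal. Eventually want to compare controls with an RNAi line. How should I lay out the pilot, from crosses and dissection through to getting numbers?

Use the pilot to find a driver and reporter pair that shows bundles without disturbing dumping, since strong germline expression of Lifeact or Utrophin can cause actin defects. I'd start with F-tractin-tdTomato if next door has it.

1. Cross each reporter to both drivers at 25°C, allowing two weeks. Check fertility and compare phalloidin-stained ovaries with driver-only controls, then keep the dimmest usable combination that looks normal.

2. Feed young females wet yeast for two days, with males present, to enrich for stage 10B.

3. Dissect in room-temperature Schneider's with 10% fetal bovine serum. Remove the muscle sheath, which causes movement, and choose undamaged chambers whose oocyte fills about half their length. If you start before 10B, use 15% serum and 0.2 mg/ml insulin, at about pH 6.95.

4. Put five or so chambers in 200 µl in a glass-bottom dish, with damp tissue and a lid. Start imaging within 30 minutes, and keep an unimaged dish alongside. If only imaged chambers stall, reduce the light. If both sets stall, check dissection and medium.

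5. Use a 20x or 40x water objective at low power and a steady temperature. Cover the nearest 30 to 40 µm in 1.5 to 2 µm steps, every five minutes for up to six hours. Start before bundles appear, or you can't time onset.

6. Record first bundle appearance, elongation rate measured in 3D, and dumping onset, defined as a sustained fall in nurse cell area. Use the start of centripetal migration as an independent time zero, since RNAi may shift dumping itself. Aim for ten chambers from several females over three days, averaging cells within each chamber.

Start combining driver and reporter into one stock early. For the comparison, use a germline-effective shRNA, such as a VALIUM20 or VALIUM22 line, and a control hairpin at the same landing site to match UAS dosage. Make sure that control doesn't target your fluorophore, and score the movies blind.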